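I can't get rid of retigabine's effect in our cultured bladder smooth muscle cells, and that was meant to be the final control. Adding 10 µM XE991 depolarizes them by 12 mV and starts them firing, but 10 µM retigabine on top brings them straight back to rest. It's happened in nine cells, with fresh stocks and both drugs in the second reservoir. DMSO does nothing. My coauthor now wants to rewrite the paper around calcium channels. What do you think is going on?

My best bet is that XE991 hasn't blocked all the Kv7 channels, and retigabine is recruiting the remainder. At 10 µM, XE991 blocks most Kv7.4 current, leaving little to rescue, but can spare roughly half the current through channels containing Kv7.5. Retigabine can then lift that back to baseline or beyond. This subunit difference may not hold in every preparation, so check it in your cells. XE991 also acts preferentially on activated channels, so block can be slow and incomplete near rest. Retigabine shifts activation negative, and in a cell with high input resistance, a few picoamps can recover 12 mV. Your coauthor's idea is plausible, though, because retigabine can inhibit L-type calcium channels at around these concentrations. That would readily stop firing, but would only restore rest if calcium current sustains the depolarization.

First, put XE991 alone in both reservoirs and switch between them, unless your DMSO control was already done exactly that way. A difference in flow or temperature, or poor XE991 delivery from the second line, could mimic the rescue.

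The most informative experiment is then voltage clamp. Apply XE991 for ten minutes with repeated depolarizing steps to about 0 mV, until the block stops growing, and add retigabine. A plateau can still be partial block, so repeat with 100 µM XE991, bearing in mind that it is less selective there. If the rescue weakens or disappears when you return to current clamp, incomplete block was probably the problem. Also compare slow ramps before and after retigabine. Increased conductance, with a difference current reversing near the potassium equilibrium potential, means potassium channels are opening. Loss of an inward current above roughly −40 mV points to calcium channels. Use perforated patch if you can, since both currents run down. Alongside this, check whether Kv7.5 is prominent in your cultures by qPCR for KCNQ1 to KCNQ5, supported by immunostaining.

To test your coauthor's explanation quickly, add 1 µM nifedipine instead of retigabine on top of XE991. If spikes stop but the cell stays depolarized, and retigabine still repolarizes it, L-type block can't explain your result. If nifedipine reproduces the whole effect, measure retigabine's action directly on barium currents with a cesium internal.

As a fallback, try 1 to 3 µM retigabine or another opener such as ML213, then KCNQ4 and KCNQ5 knockdown if the pharmacology stays ambiguous. I'd hold off rewriting until you have direct calcium current evidence.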